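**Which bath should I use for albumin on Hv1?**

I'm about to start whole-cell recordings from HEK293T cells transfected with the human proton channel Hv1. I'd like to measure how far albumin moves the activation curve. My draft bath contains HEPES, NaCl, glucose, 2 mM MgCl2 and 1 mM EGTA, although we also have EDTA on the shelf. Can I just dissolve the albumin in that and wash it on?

**Best answer:** Leave out the EGTA. With human Hv1 in HEK293T cells, that chelator shifts activation about −40 mV by itself and masks albumin's effect, so albumin would look inactive. EDTA moves activation just as far in these cells, so leave it on the shelf.

Make the bath from 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, where you can expect albumin to give roughly −40 mV. Record a baseline, wash on 500 µM fatty-acid-free human albumin at the same pH, and report the change in half-activation voltage.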